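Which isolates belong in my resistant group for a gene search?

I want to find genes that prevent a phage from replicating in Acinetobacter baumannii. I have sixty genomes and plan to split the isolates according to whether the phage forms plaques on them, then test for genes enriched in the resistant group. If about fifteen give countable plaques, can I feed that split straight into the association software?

Those labels arise when infection makes visible holes in agar lawns. Some A. baumannii isolates support phage replication in broth without showing plaques, so your resistant group could contain hosts, blurring associations.

Culture each plaque-negative isolate in triplicate with 10^4 plaque-forming units/ml for three days, diluting 1:100 daily. Include phage-only, bacteria-only and known-host controls, then titre on a plaquing isolate. With sound controls, counts far above the 1 unit/ml carryover identify hosts, although growth inhibition needs separate measurement. Many negatives will stand. Relabel those that amplify the phage, then run your search.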